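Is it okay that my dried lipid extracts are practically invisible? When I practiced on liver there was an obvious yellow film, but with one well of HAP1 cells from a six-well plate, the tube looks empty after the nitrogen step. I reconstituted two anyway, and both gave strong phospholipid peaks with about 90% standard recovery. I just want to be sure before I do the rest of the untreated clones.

Yes, that's completely normal. One well of HAP1 cells yields only tens of micrograms of lipid, which is usually too little to see. Liver gives far more, along with pigments that make the film yellow. Strong phospholipid peaks and about 90% recovery show that your extraction is working, so go ahead with the remaining clones.

Since you can't see the film, run the reconstitution solvent down the lower walls of each tube before vortexing, and use the same volume as for the first two.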